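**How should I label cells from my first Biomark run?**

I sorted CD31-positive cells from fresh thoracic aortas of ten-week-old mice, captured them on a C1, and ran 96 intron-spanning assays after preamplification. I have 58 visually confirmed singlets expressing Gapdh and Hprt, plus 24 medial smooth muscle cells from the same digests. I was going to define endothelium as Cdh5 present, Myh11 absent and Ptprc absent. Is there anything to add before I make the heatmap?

**Best answer**

Change the Myh11 rule first, because it could discard all 58 cells. Fresh aortic endothelial cells can all carry a little Myh11, and after preamplification a yes/no call scores that trace just like full smooth muscle expression.

Use your 24 medial cells as the yardstick and plot Myh11 Ct for both groups. If nearly all candidates amplify late, try a boundary halfway between the two medians, making sure it lands in a clear gap. Accept Cdh5-positive cells that amplify later than this or not at all. Cells at muscle strength are probably contaminants or doublets, and any overlap should be labelled ambiguous. Your Ptprc rule can stay unless that assay also shows widespread background.

Next, check genes you did not filter on. Expect Gpr116 and Eltd1 in most accepted cells, with Lgr6 and Mrgprf weak or missing. Redraw the heatmap with the boundary moved a cycle or two.

The background has been described in very few cells and its source is unknown, so let your plot decide. Weak Myh11 alone does not demonstrate a mesenchymal transition.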